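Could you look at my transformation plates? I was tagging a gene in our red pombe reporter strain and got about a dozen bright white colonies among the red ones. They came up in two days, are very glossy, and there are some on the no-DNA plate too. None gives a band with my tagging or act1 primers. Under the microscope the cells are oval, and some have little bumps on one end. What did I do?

You most likely picked up a budding yeast contaminant. The little bumps are buds, whereas pombe is rod-shaped and divides across the middle. Fast, glossy growth and no act1 band fit too. Their presence on the no-DNA plate points to the culture, a shared reagent or the plates.

1. Find the source by spotting your lithium acetate, PEG, carrier DNA, water and recovery medium on YES. Incubate for two or three days at 30 °C alongside an unused selection plate, and check the starting culture for buds.
2. Try rescuing the experiment. If red colonies are more numerous than on the no-DNA plate, you probably have real transformants. Restreak eight or so well-separated ones on selection now, before the contaminant spreads.
3. Check that the purified clones are rods, then test both integration junctions by PCR, with the parent as a positive control for act1. Freeze only clean, confirmed clones.
4. If none is right, repeat from a fresh single colony with fresh solutions. If buds also appear straight from the frozen stock, purify a red colony and refreeze it.

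Discard the contaminated plates once you have picked from them. Next time, look at a drop of culture under the microscope before harvesting, which takes a minute and can save a week.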